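Established stocks bring their own deficiencies to an experiment, and these are easily mistaken for findings.

The liver cancer line HepG2, for instance, makes almost no RNA for NSD1, an enzyme found in most cells. Someone who silences it and sees no change may decide that the enzyme is dispensable, when there was hardly any to remove.

An inbred fly stock can lay eggs that often fail to hatch. Used as the sole control, it makes a mutation that harms embryos look unremarkable, until healthier sisters of the mutants are included. In both cases, an unexamined baseline conceals what the experiment was meant to find.

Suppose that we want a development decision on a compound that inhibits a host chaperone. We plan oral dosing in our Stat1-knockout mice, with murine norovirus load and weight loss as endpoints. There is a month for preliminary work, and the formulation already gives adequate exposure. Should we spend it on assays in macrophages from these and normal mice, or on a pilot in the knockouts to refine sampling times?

Both options are useful, but the pilot keeps us inside one deficient background, where a missing function can pass for an inactive treatment. Loss of STAT1 cripples interferon responses. Like HepG2, the mice may offer the intervention nothing to work through, and like the fly stock, they need a healthier comparator. Otherwise we risk shelving a good compound.

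Use the month for macrophages. A host-directed antiviral may rely on interferon signaling despite an apparently separate mechanism. The hint comes from dengue models, so it must be checked for norovirus.

1. Prepare bone marrow-derived macrophages from knockouts and background-matched wild-type mice, and confirm measurable replication in both.
2. Compare vehicle with nontoxic drug concentrations, measuring viral RNA and infectious titer.
3. Calculate the log reduction within each genotype, and test whether the reductions differ.
4. If both respond, proceed with the knockouts. If only wild-type cells respond, evaluate efficacy in interferon-competent animals before deciding.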